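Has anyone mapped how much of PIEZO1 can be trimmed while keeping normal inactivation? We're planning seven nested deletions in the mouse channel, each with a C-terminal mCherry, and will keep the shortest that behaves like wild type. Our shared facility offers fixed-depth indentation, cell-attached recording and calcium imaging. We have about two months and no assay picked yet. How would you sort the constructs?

Best answer. You are selecting for no change, so beware of any assay that can generate the normal appearance by itself. Pressing a pliable object to a set depth does this, since the force peaks and then subsides, pulling the response down behind it.

With indentation, your cells would soften the push and probably deactivate the channels. A construct trimmed too far could pass, and become the basis of all your later work. Labs don't all agree about this, so verify it with your series.

A normal poke decay doesn't certify normal inactivation, so sort all seven by cell-attached pressure clamp from the outset. Use a high-potassium bath, −60 mV and 500 ms suction steps. At three near-saturating pressures, peak divided by end current should be around 5 for wild type, and nearer 2 suggests impairment. Then check availability with a −60 mmHg pulse, given once after rest and once immediately after 500 ms at −20 mmHg. Poke them too, to see whether the rankings differ, but keep the shortest construct that matches wild type on both suction measures.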